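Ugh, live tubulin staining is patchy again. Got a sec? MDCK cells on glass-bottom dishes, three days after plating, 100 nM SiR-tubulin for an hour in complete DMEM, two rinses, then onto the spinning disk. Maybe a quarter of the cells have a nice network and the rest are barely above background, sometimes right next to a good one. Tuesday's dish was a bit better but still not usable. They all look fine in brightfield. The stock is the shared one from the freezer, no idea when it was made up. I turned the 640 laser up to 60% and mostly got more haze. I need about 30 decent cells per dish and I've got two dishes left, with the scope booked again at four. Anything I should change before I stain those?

My best bet is efflux. MDCK cells express P-glycoprotein, which pumps out SiR-tubulin, and levels vary enough between cells to give you bright ones right beside blank ones. Add 10 µM verapamil during staining and keep it there while you image.

For the next dish, use 1 µM SiR-tubulin plus verapamil in warm complete medium for an hour at 37 °C, or two if you have time. Mix it in a tube first so it goes on evenly. Skip the rinses, since the probe is only weakly fluorescent until it binds and washing lets the cells clear it. If the background is too high, swap just before imaging into medium with 100 nM probe and verapamil. Bring the laser back to your usual setting, as more power won't rescue unlabelled cells.

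The catch is that SiR-tubulin is a taxane derivative, so 1 µM is fine for snapshots of the network but can alter dynamics and mitosis. If you're measuring those, stay at 100 nM with verapamil and start now, because that dose takes several hours to label well.

Stain one dish first and, if you can, check it after an hour on any microscope with a Cy5 filter. If most cells have filled in, treat the second the same way. If it's still patchy, try 20 µM verapamil and a longer incubation. The stock is a less likely culprit, since bad probe should leave everything dim, but borrow a fresher aliquot if the signal is now uniformly weak.

If it's still marginal at four, run a tile scan and pick positions, as even a quarter of the dish is far more than 30 cells, though you'd be selecting for low efflux. If you don't strictly need live cells, fix the last dish in methanol at −20 °C for five minutes and use a tubulin antibody.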